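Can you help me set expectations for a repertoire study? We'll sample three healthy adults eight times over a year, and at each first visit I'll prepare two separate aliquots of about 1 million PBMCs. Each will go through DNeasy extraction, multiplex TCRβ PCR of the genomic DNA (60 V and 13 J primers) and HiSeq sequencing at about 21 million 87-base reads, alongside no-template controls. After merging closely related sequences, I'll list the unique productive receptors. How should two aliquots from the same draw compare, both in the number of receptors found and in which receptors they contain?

The two aliquots should give similar numbers of unique productive receptors, but largely different lists. As a rough estimate, expect one to a few hundred thousand receptors in each, depending on the donor and how much of the DNA goes into PCR. Only a minority will appear in both, perhaps 5 to 20 percent. The abundant clones will be shared, at closely matching frequencies.

The reason is sampling. A million PBMCs contain roughly 500,000 to 700,000 T cells, drawn from a repertoire of many millions of distinct TCRβ sequences. Most naive clones are so rare that one captured in the first aliquot is unlikely to turn up in the second. Expanded memory clones behave differently: a clone making up 0.01 percent of T cells contributes about 60 cells to each aliquot and should be found in both. Since the aliquots are equal samples of the same population, their total counts will agree even though their rare members differ.

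You might wonder whether read depth sets those counts instead. With genomic DNA, each T cell supplies one productive template, and sometimes a nonproductive one. Even with complete recovery, 21 million reads gives roughly 20 to 40 reads per starting template. Uneven primer efficiency will lose a few, but most templates that amplify will be read many times over. More sequencing would mostly reread the same molecules and add errors for your merging step to remove. Your depth is adequate, and the limit is the number of cells sampled.

Use each same-draw pair as that donor's baseline for the year. A rare receptor missing at a later visit is expected from sampling alone, whereas a shift in an abundant clone well beyond the difference between aliquots is evidence of real change.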